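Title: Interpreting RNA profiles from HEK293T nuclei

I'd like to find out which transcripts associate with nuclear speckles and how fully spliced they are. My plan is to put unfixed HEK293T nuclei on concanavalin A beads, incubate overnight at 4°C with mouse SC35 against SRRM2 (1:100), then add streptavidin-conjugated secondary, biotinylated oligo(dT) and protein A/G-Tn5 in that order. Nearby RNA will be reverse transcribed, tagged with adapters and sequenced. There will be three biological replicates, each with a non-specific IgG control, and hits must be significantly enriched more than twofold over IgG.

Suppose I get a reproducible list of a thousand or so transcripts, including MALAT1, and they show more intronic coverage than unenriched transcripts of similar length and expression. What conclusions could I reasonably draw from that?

If this list proved wrong despite agreeing replicates and clean IgG controls, the first step to revisit would be targeting, since IgG cannot reveal what SC35 itself binds. A misleading list would require much of the antibody to sit on intron-rich RNA outside speckles, through cross-reaction or recognition of SRRM2 on dispersed spliceosomes. Some such binding is plausible, but SC35 staining is strongly concentrated in speckles, and its main target, SRRM2, is a core speckle scaffold. The tethered enzymes also sample nearby RNA, so recovery does not require direct contact with the epitope. Together with the recovery of MALAT1, this makes an antibody peculiarity unlikely to dominate, although it could explain individual hits. An antibody against SON or RNA FISH would strengthen claims about particular transcripts.

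The other step to revisit would be priming. Oligo(dT) can prime at A-rich stretches within introns as well as at poly(A) tails, so some intronic reads may come from nascent RNA. To create the whole difference, the enriched genes would need substantially more internal priming sites than unenriched genes of similar length and expression. Both sets undergo the same chemistry, and internal priming still requires intronic RNA to be present. It is therefore more likely to distort the size of the difference than its direction. Reads spanning exon–intron boundaries away from genomic A-rich tracts can confirm this in the existing data.

The reasonable conclusion is that roughly a thousand transcripts are enriched in or near speckles in these nuclei, and that as a group they are less completely spliced than comparable unenriched transcripts. This applies mainly to polyadenylated RNA, with coverage biased towards 3′ ends, so it does not give the fraction of fully spliced molecules. The pattern is consistent with speckles hosting RNA that has yet to finish splicing, but does not show whether speckles retain that RNA, promote its splicing or delay it.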